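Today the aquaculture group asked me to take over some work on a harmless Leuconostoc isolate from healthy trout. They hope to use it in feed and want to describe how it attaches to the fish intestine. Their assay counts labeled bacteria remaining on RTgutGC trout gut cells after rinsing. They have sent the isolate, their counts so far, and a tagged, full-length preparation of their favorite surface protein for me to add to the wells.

Before using this preparation, I need to know whether it sticks to the Leuconostoc. A protein that catches both bacterium and fish cell could boost retention tenfold, burying any blocking. I have no evidence either way for this organism, so I will test each partner by cytometry, with antibody-only tubes for background.

Should both bind, I will clone the predicted ligand-binding domain and refine its limits until it binds trout cells with no detectable bacterial binding. That becomes my blocker. If the original binds only trout cells, I can skip the cloning.

I want the short version, the long version and an irrelevant protein tested together, each for an hour with bacteria. I will try 0.1–10 µg/ml and continue upward if the short version has not saturated. My ratio R is bacteria per cell over the irrelevant control, making percent inhibition 100 × (1 − R).

If the short version lowers retention while the long one raises it, I will report bridging and a likely attachment role, pending genetics to distinguish paralogs. No effect at saturation would send me to another fish line.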